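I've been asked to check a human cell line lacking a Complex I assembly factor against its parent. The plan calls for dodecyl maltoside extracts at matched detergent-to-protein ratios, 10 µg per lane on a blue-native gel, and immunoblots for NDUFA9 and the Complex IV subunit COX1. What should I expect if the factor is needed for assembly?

I'll be judging assembly after a separation, and separations can knock loosely attached parts off a complex, mimicking a failure to build it. That requires a joint that yields under the running conditions. ATP synthase has one: Coomassie can part F1 from Fo, which is why its assembly belongs on clear-native gels.

My antibodies, though, report on Complexes I and IV. Blue-native immunoblotting is well established for both, and may even resolve Complex I better. Neither antibody will detect detached F1.

I expect less mature Complex I in the knockout, perhaps with smaller intermediates, and unchanged Complex IV if the defect is specific. I'll run the blue-native gel as written and read it normally.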